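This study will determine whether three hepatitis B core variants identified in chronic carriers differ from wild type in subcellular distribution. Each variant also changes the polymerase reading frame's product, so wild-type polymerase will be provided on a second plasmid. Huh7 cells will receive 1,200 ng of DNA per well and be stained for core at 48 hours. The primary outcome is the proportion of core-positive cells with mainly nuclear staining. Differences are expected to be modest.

Complementation is usually dosed generously to reach every cell, but excess polymerase favors cytoplasmic core and could conceal a modest nuclear shift. We will therefore keep the polymerase-to-core plasmid mass ratio below 1:5, using 150 ng and 1,050 ng for all constructs.

Because this limit has no published dose-response curve behind it, a pilot will pair a fixed dose of a nuclear control mutant with 0, 40, 75 and 150 ng of polymerase, balanced with empty vector. A decline in nuclear staining will prompt a lower working dose.

Wild type can itself be nuclear, particularly early or when weakly expressed. Its baseline will be established across several doses and times, and each variant will be compared only with wild type sharing its dose, fixation time and antibody. Western blots will assess whether expression is comparable.

In three independent experiments, about 500 positive cells per coded sample will be classed as mainly nuclear, mainly cytoplasmic or mixed. We will accept shifts whose direction agrees with and without added polymerase, and seek confirmation by fractionation, which may be less sensitive.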